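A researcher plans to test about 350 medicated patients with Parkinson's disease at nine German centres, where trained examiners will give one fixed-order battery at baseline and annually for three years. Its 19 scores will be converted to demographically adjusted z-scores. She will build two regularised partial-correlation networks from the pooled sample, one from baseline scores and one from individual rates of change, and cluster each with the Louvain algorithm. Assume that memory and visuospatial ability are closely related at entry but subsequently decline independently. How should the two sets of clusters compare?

My first concern is that pooling nine centres could create covariance unrelated to cognition. A consistently generous examiner, or a mismatch with the normative sample, shifts baseline scores, but a constant offset cancels from each patient's slope. Scoring drift or recruitment of faster decliners would not cancel. To merge the two domains, though, those differences would have to affect memory and visuospatial tests selectively and rival the relationships within each domain. With trained examiners and one battery, that seems unlikely, and shifts shared across the battery are largely absorbed when each edge is conditioned on the other 17 scores. Centring scores within sites would be an easy check.

I also consider that slopes from four visits are noisier than baseline scores, so regularisation will remove more edges. That could fragment weak clusters, but it would not tend to join independent domains, and 350 patients should support the stronger connections among 19 scores.

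I therefore expect memory and visuospatial tests to cluster together at baseline and fall into separate clusters in the change network, which will probably be sparser. Under her assumption, the abilities that go together at entry will not be the same groupings that decline together.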